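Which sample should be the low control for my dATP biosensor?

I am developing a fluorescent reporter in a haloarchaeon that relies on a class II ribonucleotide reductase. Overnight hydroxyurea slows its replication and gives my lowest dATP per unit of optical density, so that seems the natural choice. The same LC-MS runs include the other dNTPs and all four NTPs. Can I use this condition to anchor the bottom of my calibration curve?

Not yet, because the living cells in that culture could be rich in dATP. Hydroxyurea may spare a class II reductase, and continued production with reduced DNA synthesis tends to enlarge pools. Meanwhile, cells killed overnight can still scatter light after spilling their contents, dragging down your value.

Repeat with shorter exposures and lower doses, recording DNA content and counting intact cells with a stain validated at your salt concentration. Then see whether total NTPs per intact cell match the untreated value. If so, divide treated dATP/ΣNTP by untreated dATP/ΣNTP. If not, work with dATP per intact cell, since extra NTPs would create another false low and lost NTPs a false high.

Do this for the other three dNTPs too. As a loose guide, Sulfolobus can show two to three times the usual dATP, dGTP and dTTP relative to NTPs, with up to half its dCTP gone. The evidence is thin and varies among systems, so test your own organism.

Use the condition as your low anchor only if dATP is still reduced after these checks.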